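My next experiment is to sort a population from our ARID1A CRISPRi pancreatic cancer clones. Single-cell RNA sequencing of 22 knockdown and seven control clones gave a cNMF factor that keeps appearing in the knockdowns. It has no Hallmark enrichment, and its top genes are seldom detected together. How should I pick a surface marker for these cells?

Hold off on antibodies, because these cells may share no state. NMF can group cells that each derepress different genes, and one marker would then capture only a fraction.

Measure similarity among high-usage cells and the correlation between usage and within-clone spread. Compare both with factors refitted after shuffling each gene across cells. Unusually dissimilar cells and a stronger link to spread suggest a variability axis, provided this holds within knockdowns at matched depth. Evidence is still limited, so seek confirmation from single-cell ATAC entropy. Repeat experiments may show the same behavior through other genes.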